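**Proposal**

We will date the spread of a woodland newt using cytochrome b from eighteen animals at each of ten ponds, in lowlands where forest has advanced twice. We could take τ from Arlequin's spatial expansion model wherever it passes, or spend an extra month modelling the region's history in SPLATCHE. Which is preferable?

**Review**

The quicker route settles the number of components beforehand, and estimates tend to soak up whatever such a choice omits. In NMR of fats, allowing one decay shape per crystal form reports a form that is absent, probably because its term collects the leftover signal.

Here the allowance is one expansion. If both forest advances left peaks of pairwise differences, τ will tend to follow each pond's dominant peak and can still pass, making a shared history look like different colonisation dates.

I favour the second route. Begin by plotting distributions per pond and pooled across connected ponds. One consistent, well-fitted nonzero peak would let you use τ. If two recur, compare 1,000 simulations each of one and two expansions before assigning dates.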